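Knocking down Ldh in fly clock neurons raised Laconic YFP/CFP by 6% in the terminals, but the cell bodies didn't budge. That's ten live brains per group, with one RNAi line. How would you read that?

I'd read it as a provisional fall in terminal lactate, because lactate lowers Laconic's FRET, so higher YFP/CFP means less. That fits terminals making lactate through Ldh, and 6% is plausible for this sensor, though it isn't a 6% concentration change.

Unchanged cell bodies could reflect lower glycolysis or easier lactate exchange. To claim a compartment difference, test terminal minus soma values between genotypes, per brain.

The main alternative is a background artefact in dim terminals, so check whether ratio tracks brightness. Acidification also alters the ratio by dimming YFP.

Next, repeat with an independent RNAi and a UAS-matched control at the same circadian time, finishing with 10 mM lactate. If the genotypes converge at saturation, the lactate reading is convincing; a persistent offset suggests optics or pH.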